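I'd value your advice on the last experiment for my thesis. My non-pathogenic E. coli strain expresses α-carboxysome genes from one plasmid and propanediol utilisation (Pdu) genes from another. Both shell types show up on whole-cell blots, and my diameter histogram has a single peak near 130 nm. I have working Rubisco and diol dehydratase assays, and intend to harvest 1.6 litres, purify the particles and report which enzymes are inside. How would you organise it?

The enzymes you find in purified compartments depend on how you purified them. These two types can share dimensions and even shell proteins, yet each one's protocol may deliver only its own cargo. A lone preparation could therefore leave an entire population out of your thesis. With no known explanation, there is also no dependable halfway protocol.

1. Harvest as two 800 mL batches, and keep the following recipes distinct and unchanged.
2. Wash the carboxysome batch with TEMB: 10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃. In fresh TEMB with protease inhibitors and 10% CelLytic B, give twelve 30-second sonications, resting 30 seconds between them.
3. Spin out debris for 10 minutes at 12,000 × g. Bring particles down at 47,000 × g (start with 30 minutes), resuspend in TEMB, and centrifuge through 10–50% sucrose for 30 minutes at 105,000 × g. Find them by immunoblot, probably near 40%.
4. Give the Pdu batch two washes in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Prepare 50 mL of this buffer and B-PER II (2:3) with 50 mg lysozyme, 4 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Swirl the cells in it gently for 50 minutes at room temperature.
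5. Clarify (12,000 × g, 10 minutes), pellet (20,000 × g, 20 minutes), and wash with buffer-detergent mix. Resuspend in 0.4 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, then clear by three one-minute spins at 12,000 × g.
6. Apply both assays and both shell blots to each preparation, and verify integrity by electron microscopy. Account for missing activity in lysates and side fractions before calling anything unencapsulated.
7. Repeat both recipes on each single-plasmid strain. The selectivity is known only from Salmonella and needs confirming in your host.
8. Image the two cargoes in different colours in intact cells, because particles carrying both might escape either purification.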